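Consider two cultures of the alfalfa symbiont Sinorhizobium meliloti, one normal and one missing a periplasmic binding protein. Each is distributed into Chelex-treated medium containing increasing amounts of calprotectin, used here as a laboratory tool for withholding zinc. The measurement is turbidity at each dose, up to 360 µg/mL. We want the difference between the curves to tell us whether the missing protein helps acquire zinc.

Approximate growth as G = min(Z, M), where Z and M are the growth that zinc and manganese each permit. An uptake mutation lowers Z, whereas calprotectin lowers both. Once M falls below both strains' Z, each grows to M and the defect is invisible.

We must therefore raise M alone. Manganese-binding capacity is the dose divided by 24, here 15 µM. Hence the main series needs about 25 µM manganese and no added zinc.

This model is simplified and experimental support is mixed, so test manganese tolerance and zinc rescue in your strains.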